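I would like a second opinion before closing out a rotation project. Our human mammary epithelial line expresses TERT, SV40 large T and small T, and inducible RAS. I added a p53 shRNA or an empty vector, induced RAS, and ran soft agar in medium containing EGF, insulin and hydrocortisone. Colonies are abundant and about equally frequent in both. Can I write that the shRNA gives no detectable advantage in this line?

Yes. Equal counts can mislead when controls have functional p53, because constant EGF, insulin and hydrocortisone may let them grow anyway. Withholding those for the first three days can then expose a difference. Your cells, though, express large T, which binds and inactivates p53, so both arms already lack that restraint and withdrawal is unlikely to help. Keep your medium, verify the knockdown, and report colony efficiencies across biological replicates. State that p53 shRNA added no detectable growth in a large T background, as expected.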